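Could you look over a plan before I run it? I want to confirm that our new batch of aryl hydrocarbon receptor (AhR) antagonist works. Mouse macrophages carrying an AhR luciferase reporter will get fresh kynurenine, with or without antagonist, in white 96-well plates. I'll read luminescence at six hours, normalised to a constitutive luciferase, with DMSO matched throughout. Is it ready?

Antagonist toxicity could dim the signal, but your constitutive luciferase will reveal that.

You are also feeding living cells something they can metabolise. This misleads when a product has time to accumulate and can move the readout by another route, because the starting compound's receptor then gets the credit. When kynurenine raises macrophage CD206 over nine or ten days, for instance, the likely mediator is quinolinate made by the cells, probably acting through NMDA receptors, Foxo1 and PPARγ. Such a claim needs an enzyme block and a test of whether the product bypasses it.

Your readout, however, is AhR-driven transcription itself, measured within hours, and quinolinate does not activate an AhR reporter. Conversion to it cannot supply your signal. Run the plate as written, and accept the batch if it suppresses induction while the constitutive signal holds steady.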